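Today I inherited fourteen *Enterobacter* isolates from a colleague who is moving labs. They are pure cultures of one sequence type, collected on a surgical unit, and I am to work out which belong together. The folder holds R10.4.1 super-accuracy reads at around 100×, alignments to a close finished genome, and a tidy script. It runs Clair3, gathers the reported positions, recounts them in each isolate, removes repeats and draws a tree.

Every position being recounted comes from Clair3 alone, and its command includes `--haploid_precise`. That option throws away calls labelled heterozygous, even real SNPs with strong support. The recount can repair a loss if another isolate retains the site. If all carriers lose it, the position is never examined and my isolates look too close. Letting all heterozygous calls through would bring in more false SNPs than true ones.

So I'll run BCFtools on these alignments as well. Each caller gets its own quality cutoff, with allele frequency starting around 0.8. I'll feed the union of their sites into the recount for all fourteen, entering N unless both strands give a clear majority. For disputed sites, I'll rerun Clair3 without the flag and restore only what BCFtools and the reads support.

The repeat mask also needs loosening, since uniquely mapped repeats at normal depth carry usable SNPs.

These repairs haven't been benchmarked, so I want Illumina data for a few isolates. I'll stay with mapping and check doubtful clusters against polished assemblies.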